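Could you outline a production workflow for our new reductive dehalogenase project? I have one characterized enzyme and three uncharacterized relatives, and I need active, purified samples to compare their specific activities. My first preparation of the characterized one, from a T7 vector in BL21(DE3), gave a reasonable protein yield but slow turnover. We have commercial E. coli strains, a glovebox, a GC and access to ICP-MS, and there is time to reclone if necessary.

Change the expression system first. BL21(DE3) with T7 can make abundant protein with little activity, and these enzymes work only when properly folded around cobalamin and two [4Fe-4S] clusters. If you can borrow a strain engineered for iron-sulfur assembly, try it first, as it may do far better than any stock host. Otherwise, use this plan.

1. Clone the characterized enzyme under trc and transform DH5α. The host alone can make a severalfold difference.

2. Add the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Do not switch to a DE3 strain to serve its T7 promoters. It can help in DH5α, possibly through background transcription, and omitting it may cost about half your activity. An arabinose-driven helper is not necessarily better.

3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Exclude oxygen from then on.

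4. In parallel, grow BL21(DE3) with the same two plasmids, and DH5α with empty pRSFDuet replacing the helper. These controls matter because the host preference has thin support and the helper's mechanism is unproven.

5. Assay lysates with titanium(III) citrate and methyl viologen. Choose by product formed per amount of cells, regardless of protein yield.

6. Only then express the three relatives, since a negative from a weak system settles nothing.

7. Purify each enzyme and measure its cofactors. Full loading is one cobalt, eight irons and eight acid-labile sulfides, with sulfide requiring a separate assay. Calculate occupancy as moles of cobalt divided by moles of enzyme.

8. Divide specific activity by occupancy to estimate the activity of cobalamin-loaded enzyme. If this stays steady across conditions, loading probably explains the differences.

Measure occupancy for all four proteins, because one system can fill one enzyme almost completely and leave another mostly empty.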